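In a human liver ChIP-seq dataset for the transcription factor FXR, giving the peak caller MACS2 an input DNA control yields about eight times more peaks than using no control, at a false discovery cutoff of 0.05. Peaks mark candidate binding sites, and input, which is DNA taken without antibody enrichment, is meant to remove false ones. Assuming that it always yields a shorter, cleaner list is therefore a mistake: controls can add peaks that barely rise above their surroundings.

One possible explanation is that a sparse or uneven input underestimates the local background, letting noise pass. Alternatively, some extra peaks are real weak binding, missed when MACS2 estimates background from the ChIP itself.

With this input, the count shifts markedly with the cutoff and the effective genome size setting. A nonspecific antibody (IgG) control gives fewer peaks than no control for the same ChIP reads. How often the rise occurs, and whether it occurs with deep, well-matched inputs, isn't established. Checking takes one extra run, so do it for other factors, tissues and MACS3 too.

1. Set the expected fragment length, for example `--nomodel --extsize 200` for 200-base fragments. In a mouse liver FXR dataset with an IgG control, a much too short automatic estimate gives about six times more peaks. The setting matters little when the estimate is close.
2. Call peaks at `-q 0.05` with and without the control (`-c`), keeping all other settings identical. Remove blacklisted regions, which are known sources of artifacts, from both lists.
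3. Compare peak positions, since a lower total can hide added peaks. If the control adds few, keep it.
4. If it adds many, check its sequencing depth. Compare how often the added peaks and matched random regions contain the factor's binding motif. Signal height alone won't settle this, because even noise peaks are selected for high read counts. Also inspect the removed peaks, since a matching pileup of control reads indicates an artifact.

Standard calling with input is fine when you care only about a strong site that is called either way. When comparing datasets with different or missing controls, calling them all without a control is workable.

Otherwise, keep the control if the added peaks are clearly richer in the motif than the random regions. If it mainly adds flat, motif-poor peaks, first try a better control or the no-control list with control pileups screened out. Adopt the new list if it retains established targets and fares better under the same inspection.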